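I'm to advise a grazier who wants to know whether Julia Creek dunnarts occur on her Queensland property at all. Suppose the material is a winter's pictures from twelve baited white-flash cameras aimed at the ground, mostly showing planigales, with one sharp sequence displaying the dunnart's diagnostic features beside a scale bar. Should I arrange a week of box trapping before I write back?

I should report the species as present and skip the trapping. The time to distrust these cameras is when they show no Julia Creek dunnarts and someone wants to call that absence. They can miss this animal on most nights while collecting plenty of other mammals. Not every lab finds the same shortfall, so with a blank I would check the detection rate at an occupied site before concluding anything.

Here I have a diagnostic sequence, and her only question is whether the animal occurs. A low chance of getting a picture takes nothing away from a picture in hand. Catching one would repeat the answer, and a week of empty traps would not reverse it.

That leaves the ordinary handling of a record. I'll verify the station and date, note the identifying features, and archive the original files. I won't infer numbers from one sequence, and she hasn't asked for them. My letter will say that Julia Creek dunnarts occur on her land, with the best frame attached.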